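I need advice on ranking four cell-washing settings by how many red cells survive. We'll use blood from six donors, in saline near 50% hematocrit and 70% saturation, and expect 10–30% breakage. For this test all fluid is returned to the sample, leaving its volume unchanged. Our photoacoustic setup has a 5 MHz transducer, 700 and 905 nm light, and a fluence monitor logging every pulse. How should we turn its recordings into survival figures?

Laser fluctuation is the usual concern, but your monitor lets you divide that out. What matters more is that the absorber stays in the sample while its containers break. It is natural to expect a constant signal then, yet a turbid medium responds to structure too. Probably the loss of scatterers shortens light paths and weakens energy deposition near the surface.

For concentrated red cells, the observed result is about 1% less apparent hemoglobin for each percent lysed. Reading that as true hemoglobin would send you hunting for a leak, while comparing raw values across donors would confuse damage with a lower starting hematocrit.

Because the signal tracks intact cells, it can estimate survival against a known baseline. Keep an unwashed, unlysed reference from every donor and spin its hematocrit. Fix the geometry, normalize for fluence and gain, and solve the two amplitudes for oxy- and deoxyhemoglobin. Their sum, divided by the reference's sum, estimates the surviving fraction.

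This tends to exaggerate heavy lysis, sometimes by ten points or more, so correct it with 0–30% standards made from each donor's blood and fully lysed, clarified portion. Check independently that clarification hasn't removed hemoglobin. Finally, use replicates to decide which settings you can separate, since 6% lysis often resembles baseline whereas 20% should be clear.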